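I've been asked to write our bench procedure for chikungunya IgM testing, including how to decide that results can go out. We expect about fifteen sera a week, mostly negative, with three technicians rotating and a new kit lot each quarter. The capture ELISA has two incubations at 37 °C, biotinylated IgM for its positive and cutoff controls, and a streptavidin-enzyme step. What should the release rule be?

I'll start by tracing what each well needs in order to turn colour, since the controls are built differently from the specimens. Any component that specimens need and controls don't is a place where failure will be silent.

A patient needs capture antibody, specific IgM, antigen, biotinylated detection antibody and streptavidin-enzyme. The controls bring their own biotin, so I can cross antigen and detection antibody off their list. With either one faulty, we could send out false negatives for a whole quarter, and our records would look immaculate.

So my rule is that negatives leave the lab only when an independently confirmed chikungunya IgM serum has read positive in their run. Passing kit controls won't override that. I'll aliquot a weak, consistent positive, since a strong one might ride out a partial failure, and pair it with a negative serum. We'll chart its optical density and ratio to cutoff, with limits three standard deviations either side of the mean from good runs. Each quarter's lot must also classify 8 to 10 known sera correctly, weak ones included, before it is used on patients.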